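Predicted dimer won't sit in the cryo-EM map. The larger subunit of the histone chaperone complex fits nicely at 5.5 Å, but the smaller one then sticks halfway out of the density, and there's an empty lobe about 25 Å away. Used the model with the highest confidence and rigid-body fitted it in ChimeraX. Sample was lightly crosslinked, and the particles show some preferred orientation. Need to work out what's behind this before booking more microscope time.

Most likely the prediction has the smaller subunit in the wrong place, and the empty lobe is where it belongs. The top-ranked model can have two excellent folds and a wrong interface, so check the interchain PAE and whether the other models agree.

Keep the large subunit fixed, subtract its density with volume subtract, and fit the small one independently using fitmap with search 200 and resolution 5.5. Trim low-pLDDT tails first. At this resolution helices should match individual rods, so look for one placement that clearly beats the rest and makes sensible contacts.

If the interface is confidently predicted, a hinge movement is the next possibility, perhaps trapped by crosslinking. Split the large subunit into domains and fit those separately, letting the small subunit travel with the domain it binds. If the lobe is the wrong size or shape, consider a tag, histones or another copurifying protein, and check by gel or mass spectrometry. Weak density in both positions suggests mixed states, which focused 3D classification may separate.

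Preferred orientation usually smears density and is unlikely to shift a whole subunit 25 Å, but check the directional FSC and whether the lobe appears in both half maps. Book tilted collection, at around 30°, only if anisotropy prevents a clear fit. If the map is sound but placement stays ambiguous, crosslinking mass spectrometry is the better investment.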